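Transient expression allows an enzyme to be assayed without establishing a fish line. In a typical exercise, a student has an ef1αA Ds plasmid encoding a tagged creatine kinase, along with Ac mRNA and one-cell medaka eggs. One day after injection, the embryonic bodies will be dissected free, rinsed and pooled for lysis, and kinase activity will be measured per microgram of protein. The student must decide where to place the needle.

The choice depends on what is homogenized. When medaka eggs are lysed whole, protein made outside the embryo contributes, and yolk injection of an ef1αA Ds plasmid with Ac mRNA can more than triple activity. Here the sample consists solely of dissected embryonic bodies, so anything produced around the yolk is left behind. Material injected into medaka yolk also reaches the embryo poorly. The standard technique is therefore correct. Turn each egg so that the cell faces the needle, inject into the cytoplasm, and select embryos with expression in the body for dissection.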